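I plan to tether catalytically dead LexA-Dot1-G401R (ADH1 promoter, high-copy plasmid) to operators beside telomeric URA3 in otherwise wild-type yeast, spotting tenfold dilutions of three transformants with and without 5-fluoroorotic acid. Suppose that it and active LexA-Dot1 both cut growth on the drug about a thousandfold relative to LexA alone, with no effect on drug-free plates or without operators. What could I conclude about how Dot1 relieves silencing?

The measured chain runs from fusion protein to operator, to URA3 expression, to conversion of 5-fluoroorotic acid into a toxic product, and finally to lost colonies. Fusion protein that misses the operators could disturb silencing globally or alter nucleotide metabolism and hence drug sensitivity. Either effect should also appear without operators, and general toxicity should appear on drug-free plates. Neither does, so the effect is local, and LexA alone accounts for simple operator occupancy.

At the operators, the dead fusion might recruit endogenous Dot1, which would then supply the methylation. To match the active fusion, this would require a reasonably efficient association. Yeast Dot1 is not known to need a dimer for activity, LexA dimerization pairs fusions with each other, and the overexpressed fusion should greatly outnumber the native enzyme. Native Dot1 also already methylates most H3K79 in the genome without being tethered. Recruitment is therefore an unlikely explanation for a full-sized effect. Residual activity is similarly unlikely, since G401R disrupts the site that binds the methyl donor.

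Information is lost at the last step. Once a cell makes enough Ura3 to die, further expression goes unrecorded, and tenfold dilutions cannot resolve small differences. Equal killing could therefore conceal an additional contribution from catalysis, although it cannot explain away the mutant's thousandfold effect.

The supported conclusion is that tethered Dot1 can strongly relieve telomeric silencing without its own methyltransferase activity, presumably by recruiting other factors or interfering with Sir chromatin through binding. This does not show that methylation contributes nothing, or that untethered Dot1 at normal levels acts in the same way. Repeating the assay in a dot1 deletion would test the further claim that no H3K79 methylation is needed at all, provided that enough baseline silencing remains.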